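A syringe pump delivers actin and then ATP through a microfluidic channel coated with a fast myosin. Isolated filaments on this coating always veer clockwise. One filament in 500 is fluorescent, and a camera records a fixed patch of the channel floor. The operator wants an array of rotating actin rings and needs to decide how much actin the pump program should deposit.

Turning κ degrees/µm, a filament completes a circle after 360/κ µm, giving a diameter of 115/κ µm. Sharing a ring requires collisions, which suggests loading heavily. However, perfusion first aligns filaments into streams, and crowding apparently stops them curving out. Excess actin therefore delays and suppresses rings well before saturation. It follows that you should deposit just enough for collective motion, about 15 filaments/µm². Here, density equals fluorescent count × 500/area, so aim for 75 fluorescent filaments per 2,500 µm² and allow ten minutes. This target rests on limited evidence, so check neighbouring densities.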